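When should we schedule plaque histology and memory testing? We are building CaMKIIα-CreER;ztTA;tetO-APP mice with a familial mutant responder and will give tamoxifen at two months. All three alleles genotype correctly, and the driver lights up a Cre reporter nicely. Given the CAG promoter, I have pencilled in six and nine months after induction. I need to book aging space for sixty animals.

Confirm that induced triples make human APP before you book anything. My expectation for your genotype is endogenous APP only, and therefore no plaques at either date. ztTA can be silent with neuronal CreER and tetO-APP despite its strong promoter. Your reporter shows that Cre works at the reporter locus, but it does not test converter excision, tTA production or responder activation.

1. Start a ROSA-LNL-tTA cross now, as it is the better default here.
2. Pilot each converter with about four mice per group, using nontransgenics, responder alone, converter plus responder, and heterozygous triples with and without tamoxifen. The untreated triples are your leak test.
3. Dose at about eight weeks with 180 mg/kg intraperitoneally for five days running, and harvest two weeks later. Establish tolerability beforehand, because some young mice may die and older ones fare much worse.
4. Look for the transgene with 6E10, including a lysate known to contain human APP.
5. Quantify with Y188 against standards of 0.5–4 times endogenous. Fold expression equals APP/GAPDH divided by the nontransgenic mean ratio, so failure reads as 1.
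6. If nothing appears, assay excision and tTA transcripts, or simply switch. The case against ztTA is limited and unexplained, so trust your own blot if it does express.
7. Set dates from the measured level. Plaques within a year generally need five- to tenfold APP, depending on the mutations. ROSA-LNL-tTA should give only two- to threefold, so even a working cross may miss your schedule.

If plaques are essential, consider a directly Cre-dependent Swedish/Iberian APP allele at ROSA26, which needs no converter. Plan on homozygotes, roughly three- to fourfold expression and a wait of around nine months after expression begins.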